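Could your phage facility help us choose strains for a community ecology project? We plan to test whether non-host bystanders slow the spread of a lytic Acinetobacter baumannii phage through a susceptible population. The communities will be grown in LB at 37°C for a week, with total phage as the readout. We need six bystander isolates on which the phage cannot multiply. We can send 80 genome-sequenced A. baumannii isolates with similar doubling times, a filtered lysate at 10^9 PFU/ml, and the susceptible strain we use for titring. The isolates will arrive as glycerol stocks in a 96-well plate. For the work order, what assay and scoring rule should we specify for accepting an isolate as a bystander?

Your bystanders will spend a week in broth with the phage, and you will count all the phage in the culture. An acceptable isolate therefore has to add nothing to that count under those conditions.

The usual screen is to spot dilutions on a lawn and accept isolates that give no plaques. That works well for finding good hosts, but a visible plaque needs several efficient rounds of infection before the lawn matures. An isolate with slow adsorption, a small burst or a susceptible minority could look negative and still produce phage in broth, especially while your susceptible strain keeps the titre high. That production could mask the slowing you want to measure.

Clearing can also mislead, since concentrated lysate or capsule depolymerase can mark a lawn without replication, but counting progeny avoids that problem. Growth differences matter little given your similar doubling times. The genomes can suggest capsule types, though they cannot establish resistance. Nor would I reject isolates that adsorb phage without releasing any, because that is one way bystanders could slow spread.

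Resident prophages are harder to dismiss. They are common in A. baumannii, and any that plaque on your titring strain would be counted as your phage.

I would specify a liquid amplification assay. Streak out the isolates, add phage at 10^5 PFU/ml to growing LB cultures at 37°C, and titre filtrates on your susceptible strain at 0, 2, 6 and 24 hours, with cell-free and susceptible cultures as references. Accept an isolate if, in three independent cultures, its titre never rises more than threefold above either the cell-free reference or its own earlier minimum, using counts high enough to be reliable. Before choosing the six, put about ten passing isolates through two checks. Apply the same rule over your full week and transfer schedule, starting near 10^8 PFU/ml and correcting for dilution, and require that their phage-free cultures yield no plaques on the titring strain. I am confident this suits your experiment better than plaque scoring, although a trace of replication balanced by adsorption could still escape it.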